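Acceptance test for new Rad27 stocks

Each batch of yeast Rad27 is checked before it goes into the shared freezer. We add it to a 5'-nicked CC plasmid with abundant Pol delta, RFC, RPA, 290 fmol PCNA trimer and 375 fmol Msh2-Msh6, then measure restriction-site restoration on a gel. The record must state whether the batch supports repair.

1. Run the polymerase mix alone, with Msh2-Msh6, with Rad27, and with both. Expect displacement product from the mix alone, marked by one slow, flap-bearing fragment.

2. Use Msh2-Msh6 without Rad27 as the baseline. At this slight excess over PCNA, Msh2-Msh6 nearly abolishes displacement through its PCNA interaction, independently of mispair binding. Subtracting the polymerase-only signal could therefore fail a good batch.

3. Accept stocks that raise yield clearly above that near-zero baseline and give both normal fragment sizes, because active Rad27 restores mature product.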